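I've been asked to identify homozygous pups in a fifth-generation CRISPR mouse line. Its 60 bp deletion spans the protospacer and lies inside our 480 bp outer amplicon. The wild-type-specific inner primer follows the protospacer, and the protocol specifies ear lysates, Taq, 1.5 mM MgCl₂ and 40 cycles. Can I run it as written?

Mosaicism would worry me in founders, but these pups inherit a fixed allele.

What makes me pause is using a mutation as an absolute off switch. Partial damage can leave function behind, as with a bacterial polymerase mutant that keeps several contacts for a stress signal and possibly still binds it. In PCR, a primer can grip a slightly altered site, and cycling magnifies the result until a homozygote resembles a carrier. For a small indel, given how labs' results vary, I'd test hotter annealing and 0.8–1.0 mM MgCl₂ on known mutants.

That failure needs a nearly intact primer site, though, and this deletion removes all twenty bases. There's nothing left to grip. I'll keep the standard buffer and program, include my usual wild-type and water controls, and call pups homozygous when they give the shortened outer product and no inner band.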